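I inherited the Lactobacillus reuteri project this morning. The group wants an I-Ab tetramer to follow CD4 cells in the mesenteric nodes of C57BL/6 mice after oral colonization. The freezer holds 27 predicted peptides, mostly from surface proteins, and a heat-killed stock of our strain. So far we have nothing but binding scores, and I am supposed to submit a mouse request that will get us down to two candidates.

My first thought is to inject L. reuteri and try all 27 peptides on the responding cells. But that response would probably scatter over many epitopes, leaving each of mine near background. I could discard a perfectly good tetramer candidate.

I need to make the cells plentiful first. So the peptides go into the mice, and the killed bacteria go into the wells to test processing.

That means three pools of nine, at 100 µg per peptide, given subcutaneously with 25 µg LPS in incomplete Freund's, plus mice given adjuvant alone. On day 12, I'll combine 500,000 node and spleen CD4 cells with 300,000 irradiated naive splenocytes per IFN-γ ELISpot well. Separate wells get bacteria, three-peptide subpools, irrelevant peptide, ConA or nothing.

After background subtraction, both bacterial and peptide recall must beat the adjuvant group. Bacteria can't tell me which pool member worked, so I'll request extra mice for promising subpools and then single peptides.

Even my two finalists will remain provisional until I compare tetramer staining in colonized and sham-fed animals.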